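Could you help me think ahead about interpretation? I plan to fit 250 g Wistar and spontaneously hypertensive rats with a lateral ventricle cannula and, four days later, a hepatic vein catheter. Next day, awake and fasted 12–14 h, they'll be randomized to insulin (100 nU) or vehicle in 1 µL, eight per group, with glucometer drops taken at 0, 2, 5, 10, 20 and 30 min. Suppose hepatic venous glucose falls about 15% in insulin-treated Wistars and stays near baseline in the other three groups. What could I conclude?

The Wistar vehicle group shares the surgery, fasting, injection and repeated sampling, so its flat trace lets you attribute the 15% fall to insulin. The flat trace in vehicle-treated hypertensive rats also argues against a stress-driven rise concealing an insulin response in that strain.

Could insulin have escaped from the ventricle and acted directly on the liver? A 250 g rat has roughly 10 mL of plasma, with fasting insulin on the order of 10 µU/mL, or about 100 µU in total. Your 100 nU dose is roughly a thousandth of that. Even complete leakage would be negligible, so the effect must begin centrally.

Test the strain difference directly, using the strain-by-treatment interaction in a repeated-measures model or on each rat's area under the curve. A fall in hepatic venous glucose fits reduced net liver output, although concentration also depends on incoming glucose and blood flow. The strains differ in more than blood pressure, so the comparison doesn't establish hypertension as the cause or locate the defect within the pathway.

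Provided that the interaction supports the pattern, you could conclude that insulin acts in the brain to lower hepatic venous glucose in fasted Wistar rats, and that this response is blunted or absent in spontaneously hypertensive rats at this dose over 30 minutes, consistent with impaired central insulin control of liver glucose.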